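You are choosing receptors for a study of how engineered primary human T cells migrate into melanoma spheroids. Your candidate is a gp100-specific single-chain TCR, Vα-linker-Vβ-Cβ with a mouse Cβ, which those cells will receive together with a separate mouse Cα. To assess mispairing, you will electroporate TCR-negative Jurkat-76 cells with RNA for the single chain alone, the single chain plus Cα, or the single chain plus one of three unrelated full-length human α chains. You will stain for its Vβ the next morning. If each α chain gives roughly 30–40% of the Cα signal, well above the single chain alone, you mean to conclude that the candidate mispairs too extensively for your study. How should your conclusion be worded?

The logic of the readout is sound. Jurkat-76 cells lack their own TCR, and the single chain needs a partner constant domain to assemble with CD3 and reach the surface efficiently. Vβ staining well above the single chain alone therefore indicates that a human α chain can supply that partner. Background is covered by your control, and agreement among three unrelated chains argues against one peculiar Vα. Next-morning staining suits RNA expression, and modest differences in delivery would change the percentages without erasing the finding.

The difficulty is in moving from that finding to how much mispairing your study would have. In each test sample, the human α chain is abundantly expressed and is the only partner available. Your primary cells will also contain mouse Cα, which is likely to be favored by mouse Cβ, and an endogenous β chain that competes for the human α chain. Both competitors are missing from the Jurkat comparison.

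Consequently, 30–40% is a ratio of surface expression in separate samples, not the fraction of receptors that would be mispaired. A weaker partner could give that signal when unopposed and contribute very little once Cα is present. It could also remain a substantial contributor if Cα were limiting. Vβ staining alone cannot distinguish these outcomes, since it detects both assemblies, and it says nothing about whether gp100 recognition or migration would suffer.

Word it as: “Without mouse Cα, three human α chains each supported surface expression of the single chain at 30–40% of the Cα-supported level, indicating that it can mispair. The extent of mispairing in primary T cells that also receive mouse Cα was not determined.” I am confident these data alone would not justify rejection, so keep the candidate under consideration.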